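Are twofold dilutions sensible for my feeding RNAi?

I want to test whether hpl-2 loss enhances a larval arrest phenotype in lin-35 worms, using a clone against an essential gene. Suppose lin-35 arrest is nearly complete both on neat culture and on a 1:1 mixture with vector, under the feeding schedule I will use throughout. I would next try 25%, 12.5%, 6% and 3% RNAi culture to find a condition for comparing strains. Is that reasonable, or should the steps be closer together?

Your wide series is the right next step. Closely spaced mixtures near full strength are useful when arrest is nearly complete on undiluted food and mostly gone at about two-thirds strength on the same schedule. In that case, a twofold step could jump across the whole transition.

In your case, arrest is still nearly complete at 50%, and the schedule is staying fixed. The useful range lies lower, so plates at 90%, 80% and 70% would only give you more saturated results.

Match the RNAi and vector cultures by OD600, mix them by volume before seeding, and run your four dilutions alongside 50% and vector alone. Keep the temperature, parental age and feeding time constant. Score arrest when the same genotype on vector reaches adulthood. If even 3% remains saturated, extend the series downward.

Since you are looking only for an increase, you needn't land precisely on half-maximal arrest. Run the twofold series, choose a mixture that leaves the single mutants well below saturation, and compare the double with both singles there.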